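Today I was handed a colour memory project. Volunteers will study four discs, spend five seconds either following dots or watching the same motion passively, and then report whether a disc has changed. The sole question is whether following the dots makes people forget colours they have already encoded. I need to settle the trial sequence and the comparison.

Does putting tracking inside the delay cause trouble here? It does when someone tests for interference in both directions, because memory may absorb the cost and tracking may look falsely independent. That calls for joint onsets, joint probes and one question revealed last.

Here, though, I am only measuring the loss of colours already stored, and no conclusion rests on a tracking cost. Separate encoding suits that purpose. I will keep the ordinary sequence of study, delay activity and test, and compare colour accuracy after tracking with accuracy after passive viewing.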